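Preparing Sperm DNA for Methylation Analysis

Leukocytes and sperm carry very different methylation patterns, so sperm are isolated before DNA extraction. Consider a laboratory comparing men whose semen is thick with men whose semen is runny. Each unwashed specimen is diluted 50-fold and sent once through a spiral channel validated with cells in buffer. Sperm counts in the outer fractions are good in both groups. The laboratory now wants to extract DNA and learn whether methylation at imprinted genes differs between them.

Extracting now could turn leukocyte contamination into an apparent group difference. Thick semen, even diluted, can redirect most leukocyte-sized particles to the sperm outlet without disturbing the sperm, possibly because residual gel occupies the inner wall.

First recirculate each outer fraction, discarding the inner one, for about four passes altogether. In thick specimens, expect the opening pass or two mostly to condition the fluid, with purification following afterward. Track 10-µm beads after every pass in test aliquots. Because the evidence rests on surrogate beads, confirm actual leukocyte removal in both groups before comparing methylation.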